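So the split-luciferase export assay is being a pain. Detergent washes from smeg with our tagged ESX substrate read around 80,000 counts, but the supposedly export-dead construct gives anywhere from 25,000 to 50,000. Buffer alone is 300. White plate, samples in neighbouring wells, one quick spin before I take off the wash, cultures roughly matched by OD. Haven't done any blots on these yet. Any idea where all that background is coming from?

My best bet is cells carried over after that quick spin, followed by leakage from damaged cells. There's usually so much tag inside that a little of either gives a large, variable signal.

1. To test carryover, split a wash and read half as usual. Spin the rest twice for 5 minutes at 16,000 g, leaving liquid behind each time, or use a low-binding 0.2 µm filter. If the counts fall, make that routine.
2. If clearing doesn't help, suspect lysis and blot the wash for GroEL2 or RpoB. Use fresh mid-log cells, resuspend gently, and try a shorter or weaker detergent wash.
3. Check crosstalk on the same plate by putting buffer beside your brightest well. It's unlikely to explain this much, but space samples out if that well reads high.

Also read a bead-beaten lysate of each culture, diluted in the same detergent buffer, and express the wash as a percentage of the total. Matching OD doesn't match expression, especially with clumpy smeg. Include an untagged wash, which is a better blank than buffer.

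If the mutant stays high, compare it with a tagged cytoplasmic protein. Similar percentage release means you've reached the assay's leakage floor. Higher release suggests it isn't really export-dead, so sequence it and try the substrate in an eccC mutant. A YxxxD/E motif mutation can sometimes stop release into the medium yet leave the protein detergent-extractable. If that's your control and the substrate has its own upstream esx pair, try deleting the pair instead, checking that the lysate still gives a good signal.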